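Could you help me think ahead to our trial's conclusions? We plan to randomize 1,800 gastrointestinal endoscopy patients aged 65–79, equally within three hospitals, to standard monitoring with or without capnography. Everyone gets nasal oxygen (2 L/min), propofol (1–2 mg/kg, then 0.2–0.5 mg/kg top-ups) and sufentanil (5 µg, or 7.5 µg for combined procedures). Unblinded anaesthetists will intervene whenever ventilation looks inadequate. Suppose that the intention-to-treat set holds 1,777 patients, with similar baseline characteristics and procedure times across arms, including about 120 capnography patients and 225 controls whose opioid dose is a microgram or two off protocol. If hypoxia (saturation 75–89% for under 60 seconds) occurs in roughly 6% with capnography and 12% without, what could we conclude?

Let's follow one episode from the syringe to the results table. Propofol and sufentanil slow breathing or let the airway collapse. Nasal oxygen delays the fall in saturation, so capnography can give warning before the oximeter does. The anaesthetist lifts the jaw or withholds a top-up, and some dips never cross 90%. With about 890 patients per arm, we end up counting roughly 53 cases against 107.

Could the opioid deviations have created that gap at the source? They affect about 13.5% of capnography patients and 25% of controls, an excess of about 12 percentage points. To produce a six-point difference, a microgram or two would have to add around 50 points to a patient's risk, with essentially every deviation being upward. That is implausible, even at this age. If it doubled a 6% risk, we would explain less than one point. Dosing also follows randomization and could reflect knowledge of the arm, so we keep these patients in and treat their exclusion as a sensitivity analysis.

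Next, where else could an episode go? It leaves our category if it stays at 90% or above, but also if it falls below 75% or lasts a minute or more. For that second exit to explain the result, capnography would have to turn some fifty brief dips into severe ones, which is hard to credit with an earlier warning and the same oximetry. Reporting severe episodes alongside will show this directly. The unblinded interventions are simply how the monitor works, and the 23 missing patients are too few to close the gap.

We could conclude that adding capnography, and acting on it, roughly halves brief hypoxia in patients aged 65–79 under this regimen. The risk ratio is about 0.5 (rough 95% interval 0.36–0.68), or one patient spared for every 17 monitored. Effects on severe hypoxia and rare complications would need their own evidence.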